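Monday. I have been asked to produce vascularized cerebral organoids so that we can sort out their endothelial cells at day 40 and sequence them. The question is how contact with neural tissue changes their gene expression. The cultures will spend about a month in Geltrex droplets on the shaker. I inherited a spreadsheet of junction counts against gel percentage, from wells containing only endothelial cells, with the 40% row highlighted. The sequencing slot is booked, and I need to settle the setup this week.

Counts like these come from cells sitting in undisturbed gel with nowhere else to go, so they reward whichever gel is easiest to connect in. My cells will have somewhere to go. As the droplet wears away and the organoid grows, they should meet its surface, form networks and move inward. I need the gel to last long enough to deliver them, or I may have few tissue-associated cells to sequence.

That makes the highlighted row a poor guide. Even 60% droplets break readily, while 80% can vascularize an organoid despite barely supporting connections alone. I will start there, with 20 µL of Geltrex and 5 µL of cells at 10 million per mL.

The thresholds come from just one laboratory, so I will run 70% and 90% alongside at the same final cell density, with identical transfers and shaking. I will log intact droplets and their area, stain CD31 networks, and confirm ingrowth in sections before sorting. Only inadequate networks at 80%, together with surviving softer droplets, would persuade me to dilute.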